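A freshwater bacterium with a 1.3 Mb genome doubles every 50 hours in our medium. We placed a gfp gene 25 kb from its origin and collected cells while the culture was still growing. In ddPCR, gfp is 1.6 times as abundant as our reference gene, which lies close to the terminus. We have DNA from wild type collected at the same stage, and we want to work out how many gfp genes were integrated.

Each unfinished replication round adds an origin before it adds a terminus. Origin counts therefore lead by the replication time C, and with doubling time τ, origin/terminus = 2^(C/τ). A 50-hour τ does not make this small, since an unmeasured C of 34 hours would give 1.6 from one copy. For nearby loci, the lead almost vanishes. So count gfp against a single-copy gene within 10 kb, outside the homology arms and vector. Measure neighbor/terminus in wild type instead of assuming a fork speed. A similar excess there, with gfp/neighbor near 1, supports one copy.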